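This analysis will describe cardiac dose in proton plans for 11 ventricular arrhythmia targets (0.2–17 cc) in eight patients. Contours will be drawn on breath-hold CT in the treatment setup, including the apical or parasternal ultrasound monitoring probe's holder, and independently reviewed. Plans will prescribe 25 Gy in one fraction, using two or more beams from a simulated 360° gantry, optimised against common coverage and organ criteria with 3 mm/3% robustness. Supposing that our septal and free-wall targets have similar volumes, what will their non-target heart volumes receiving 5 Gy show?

Septal targets should generally show larger non-target heart volumes receiving 5 Gy. Protons stop shortly beyond the target but deposit dose along their entrance paths, and with two or three beams each path can exceed 5 Gy, which is only 20% of the prescription. Reaching the septum means crossing overlying myocardium and chambers, whereas much of the free wall can be reached through little other heart tissue. The probe holder could distort this comparison if it excluded all short approaches, but it covers one small patch of chest, and a full gantry should leave nearby angles that preserve coverage and organ limits. We will therefore read the difference as an effect of location, reporting it descriptively for these 11 targets.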